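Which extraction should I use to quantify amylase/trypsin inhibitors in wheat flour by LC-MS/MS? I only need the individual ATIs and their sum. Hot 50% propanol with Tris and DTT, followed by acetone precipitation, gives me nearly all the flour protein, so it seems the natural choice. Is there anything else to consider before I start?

You will probably get more ATI with plain ammonium bicarbonate. Total protein yield mainly tracks gluten, hiding the propanol workflow's poor recovery of 0.19, 0.53 and WASI. CM types generally come out about equally either way.

Shake 50 mg flour in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature. Centrifuge, repeat, and vacuum-dry the combined supernatants before reduction, alkylation and digestion. Not every laboratory sees this ordering, so try both methods on replicate portions and compare each inhibitor.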